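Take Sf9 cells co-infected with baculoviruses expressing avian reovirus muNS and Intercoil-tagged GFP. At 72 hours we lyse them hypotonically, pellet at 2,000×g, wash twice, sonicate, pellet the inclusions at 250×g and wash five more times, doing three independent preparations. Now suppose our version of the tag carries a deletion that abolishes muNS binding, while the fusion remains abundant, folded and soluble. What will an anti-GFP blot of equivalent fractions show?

Without muNS binding, a folded, soluble GFP fusion has no reason to sediment at either speed. It could still accompany the inclusions through trapped liquid, unbroken cells or nonspecific sticking, which matters because it is abundant.

Trapped liquid is removed quickly. If each wash leaves roughly a tenth of the previous liquid, seven washes reduce it far below detection. Unbroken cells may carry GFP into the 2,000×g pellet, but sonication releases it before the last five washes. Adsorption or enclosure within inclusions would have to retain a substantial share of the protein throughout this treatment to mimic capture. That is unlikely for soluble GFP, particularly as muNS inclusions recruit proteins selectively and do not seal in cytoplasm. Loading a concentrated pellet beside a dilute supernatant could exaggerate a trace, but equivalent fractions avoid that distortion.

The blot should show a strong band, slightly smaller than the intact-tag fusion, in the total lysate and first supernatant. Some signal may appear in the crude pellet, early washes and post-sonication supernatant, fading thereafter. The final inclusions should contain little or no GFP in all three preparations, although muNS itself will still pellet.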